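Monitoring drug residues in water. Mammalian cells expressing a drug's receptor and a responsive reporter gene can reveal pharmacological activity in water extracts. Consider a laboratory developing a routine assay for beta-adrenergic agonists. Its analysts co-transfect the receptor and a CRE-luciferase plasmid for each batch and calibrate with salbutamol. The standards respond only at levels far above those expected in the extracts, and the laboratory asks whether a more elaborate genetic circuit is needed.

Make a pool with the receptor stably integrated, and determine its EC50 before redesigning the circuit. Deliver the receptor in a selectable transposon together with transposase, then apply antibiotic for about ten days. The reporter can be integrated under a second marker or transfected afterward.

Calibration in freshly co-transfected cells can be misleading by a factor of a hundred or more. Such cultures mix cells with few plasmids and cells with many, which probably distorts both background and inducibility. Even an optimized DNA dose produces a mixture of this kind.

Treat the pool, transient cells and receptor-free cells identically for about a day, with triplicates of vehicle and standards from 1 pM to 10 µM. Fit four-parameter logistic curves with both plateaus defined, and repeat independently. In extract matrix, relevant concentrations should give graded readings more than three standard deviations above the vehicle mean. An amplifier is justified only when stable cells, including screened clones, miss that standard.

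Support for so large a gain is limited, and it may not apply to rapid cAMP readouts. Only the direct comparison shows what this assay gains.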